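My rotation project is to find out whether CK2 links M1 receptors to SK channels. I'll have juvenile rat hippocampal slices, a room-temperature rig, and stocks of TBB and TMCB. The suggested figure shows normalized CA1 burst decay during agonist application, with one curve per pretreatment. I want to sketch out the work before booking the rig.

Above all, I must measure SK current itself. With TBB present, the EPSP curve can stay flat even though the agonist still removes around half the somatic current. Both inhibitors lengthen decay by themselves, TBB even in apamin, and my normalized curves would all start at 1 regardless.

After at least an hour in vehicle or 10 μM inhibitor, I'll make gramicidin perforated-patch recordings in 1 μM TTX and 10 μM XE-991. I'll collect tails after 100 ms steps from −50 to +10 mV, at baseline, in agonist and in 100 nM apamin. After subtracting what apamin spares, I'll compare the fractions left in agonist, with confidence intervals. Movement toward 1 with inhibitor would support a CK2 requirement, though only at the soma.

Different labs see different things here, so I'll also plot baseline decay in milliseconds beside vehicle, matching potential and EPSP size. If it is slower, or too noisy to judge, I'll mark any flat curve as inconclusive. I'll book the voltage-clamp sessions first.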